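Can a drug increase a cell-count signal without increasing cells? Anti-androgens can, in hormone-deprived prostate cancer monolayers assayed with resazurin, probably because each cell turns more dye fluorescent. Any readout that depends on living cells can shift when treatment changes how they handle the reporter.

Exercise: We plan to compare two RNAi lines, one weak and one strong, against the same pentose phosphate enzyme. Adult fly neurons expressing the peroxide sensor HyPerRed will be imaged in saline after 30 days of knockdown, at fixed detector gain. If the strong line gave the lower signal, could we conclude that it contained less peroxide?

Solution: The reporter again depends on treated cells, so brightness may change without its target changing. RNAi takes the drug's role and HyPerRed the dye's. Here, however, the known error is downward, so the more stressed line could appear protected.

We could not draw that conclusion. On limited evidence, long-term redox disruption can extinguish encoded sensors beyond any effect of age. Test both lines and controls at every imaging age, initially with the larval conditions of 600 µM peroxide followed by 10 mM pyruvate. Compare them only when all are visible and responsive, and tally dark brains as unmeasurable. At day 30, compare lipid damage independently by staining for 4-hydroxynonenal, normalized to N-cadherin.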